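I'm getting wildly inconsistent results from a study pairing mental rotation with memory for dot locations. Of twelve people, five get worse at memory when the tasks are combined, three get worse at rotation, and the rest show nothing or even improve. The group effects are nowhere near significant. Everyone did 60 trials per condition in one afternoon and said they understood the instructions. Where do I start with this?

Start by checking whether those differences are bigger than noise, because they may well not be. With 60 trials per condition and accuracy near 75%, each person's dual-task cost has a standard error of about eight points. Swings of 15 points either way can be chance, and twelve people will usually miss a modest effect.

Calculate each person's costs separately from odd and even trials. If the halves disagree, don't interpret the subgroups. If they roughly agree, plot memory cost against rotation cost. A negative relationship suggests that people are favouring different tasks, which understanding the instructions doesn't prevent. Averaging the two proportional costs then gives a better overall measure.

Next, check block order, since rotation improves quickly with practice and people who did the combined condition last may seem to benefit from it. Look at rotation reaction times too, as people can preserve accuracy by slowing down, and flag baselines near chance or ceiling.

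For the next run, give practice until rotation times level off, titrate each task to about 75 to 80%, and alternate short blocks in counterbalanced order. Set a response deadline and reward both tasks equally, with feedback. I'd aim for 150 trials per condition over two sessions and about 34 people, which gives 80% power for a medium effect.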